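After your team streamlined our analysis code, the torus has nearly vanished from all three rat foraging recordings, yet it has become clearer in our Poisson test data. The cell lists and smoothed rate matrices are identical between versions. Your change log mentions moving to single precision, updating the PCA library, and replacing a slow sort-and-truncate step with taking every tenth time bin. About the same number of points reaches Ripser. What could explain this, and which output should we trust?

The likeliest cause is the replaced sort-and-truncate step. In the standard torus pipeline, that step keeps the time bins with the highest population activity, typically 15,000, so it was selecting for signal as well as reducing the point count. We should restore it, using np.argpartition if speed matters, and keep every tenth bin as a second option.

That would explain the opposite effects. Real population activity fluctuates with theta, speed and arousal. Its most active bins probably mark peaks of shared oscillations, when patterns are most reliable, while quiet bins fill in the torus's holes. A simple Poisson model lacks those shared fluctuations. Its most active bins tend to reflect chance excess spikes, so selecting them concentrates noise.

To confirm this, check what the old code sorted on, then run the new code with the old time bin indices, and the old code with every tenth bin, on one rat and the simulation. If the result follows the indices, you have the cause. If it doesn't, compare the PCA outputs on identical input, checking whitening, scaling and component count, and fix the solver to full SVD. Sign flips are harmless. Single precision is the least likely cause, and one float64 run will settle it.

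For the recordings, provisionally trust the old output, since losing the torus under activity-blind sampling doesn't show it is absent. Better performance on Poisson data doesn't validate the new version, because that sampling favours the simulation. Before relying on the old output, shift each cell's spike train circularly by an independent random amount and rerun the whole old pipeline, including selection, at least 100 times. You want one H0, two H1 and one H2 bar beyond the longest shuffled bars, with decoded angles that form stripes across the arena.

Also try keeping 10,000 and 20,000 bins to check that the result is stable. Neither rule is neutral, so report recordings and simulations under both, with equal bin counts. As a control, multiply all simulated rates by one shared, rectified sum of cosines, scaled to average one, at your spike spectra's peaks (typically near 4 and 8 Hz). It should respond to selection as the recordings do. Keeping it and one real recording as regression tests should catch this kind of change in future.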